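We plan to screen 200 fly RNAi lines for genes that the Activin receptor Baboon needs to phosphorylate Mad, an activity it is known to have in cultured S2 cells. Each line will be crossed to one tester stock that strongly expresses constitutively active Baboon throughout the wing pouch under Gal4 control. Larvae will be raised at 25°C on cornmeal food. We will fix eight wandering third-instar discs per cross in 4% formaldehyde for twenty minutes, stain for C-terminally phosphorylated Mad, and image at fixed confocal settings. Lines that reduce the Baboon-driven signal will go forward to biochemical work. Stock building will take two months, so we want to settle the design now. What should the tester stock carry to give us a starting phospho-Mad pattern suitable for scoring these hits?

The obvious tester carries only the pouch driver and activated Baboon. It works only if Baboon adds substantial phospho-Mad to the pattern that Dpp already produces through Thickveins, and activity in S2 cells does not establish that in discs.

The size of that addition matters. Assuming Baboon adds 20 units to an endogenous 100, a hit halving its activity lowers the total by 10/120, about 8%, which eight discs would hardly resolve. If it adds 200, the drop is 100/300, about 33%. The stated facts cannot distinguish these cases, though both favour scoring laterally, where endogenous signal is low.

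Strong expression might seem to guarantee enough signal. However, Baboon's preferred substrate is Smad2, encoded by Smox, which is present in the disc and could compete with Mad or otherwise restrain the receptor. Excess receptor might overcome this, but nothing stated shows that it does. There is thus a real risk that the simple tester displays essentially the Dpp pattern, so that hits would mostly be BMP pathway genes.

Depleting Smad2 should favour Mad phosphorylation and also reduce the canonical transcriptional and growth effects that complicate scoring. The costs are missing Smad2-dependent regulators and adding another UAS target, both acceptable when the aim is Baboon's action on Mad. Depleting Thickveins instead would lower background, but would compromise pouch growth without relieving competition.

The tester should therefore carry the pouch Gal4 driver, UAS-activated Baboon and UAS-Smox RNAi, maintained over a Gal80-bearing balancer. The expected pattern is ectopic phospho-Mad across the pouch, scored in the lateral regions. Confidence is moderate, since the need for Smad2 depletion is inferred.

One precaution is warranted as building starts: use existing stocks to compare driver alone, Baboon alone, Smox RNAi alone and the combination, confirming a Baboon-dependent lateral signal before committing to 200 crosses.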